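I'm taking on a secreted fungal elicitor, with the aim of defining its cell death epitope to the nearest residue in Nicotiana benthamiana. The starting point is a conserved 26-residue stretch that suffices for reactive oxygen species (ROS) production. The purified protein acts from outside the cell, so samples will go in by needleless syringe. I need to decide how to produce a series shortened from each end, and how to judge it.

Getting fragments across the plasma membrane isn't a concern, because infiltration puts them outside the cells, where this elicitor acts.

I'm more interested in how a minimum gets established. It rests on a negative result, the first deletion that stops working. That is informative only if the lost residue is the reason for failure. With tiny pieces of a protein, simply being unattached can be another reason, conceivably through degradation or conformational freedom, though I know of no test of either.

Ordering the series as free peptides would be quickest, but killing could disappear before I had cut into the epitope at all. I'd place the ends too far apart, or abandon the correct stretch.

The relevant fact, known from just one fungal family, is that a synthetic peptide can produce ROS and no visible death while the same segment kills when fused to His-tagged maltose-binding protein (MBP). So I'll use peptides to find the ROS boundary and fusions to find the death boundary.

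I'll express the core, a version with four native flanking residues per side, and the deletions behind His-MBP in E. coli, keeping the carrier attached after nickel purification. A full-length dilution series from 1 nM to 1.5 µM will set the common dose, with 1 µM reasonable if half-maximal killing falls near 20 nM. Each leaf gets MBP and the full-length fusion as controls. I'll accept an endpoint when the next shorter fusion, verified by mass, resembles MBP across three independent experiments, and I'll report it as the minimum for fusion-triggered death at that dose.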